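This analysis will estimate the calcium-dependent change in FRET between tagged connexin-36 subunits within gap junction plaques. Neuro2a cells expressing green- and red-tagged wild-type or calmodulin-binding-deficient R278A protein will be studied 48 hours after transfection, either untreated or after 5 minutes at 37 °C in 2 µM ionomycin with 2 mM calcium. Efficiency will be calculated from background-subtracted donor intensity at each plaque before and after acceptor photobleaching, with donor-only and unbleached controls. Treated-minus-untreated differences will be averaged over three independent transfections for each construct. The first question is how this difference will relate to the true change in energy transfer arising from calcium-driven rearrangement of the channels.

The treated-minus-untreated difference should track the true change in energy transfer, with a positive value indicating that tags have, on average, moved closer together or become more favourably oriented.

Ionomycin could conceivably mimic this by changing plaque size or number. To do so, it would have to alter the efficiency calculation or substantially change which plaques are sampled. However, efficiency is the fraction of post-bleach donor signal that was previously quenched, calculated within each plaque, so the amount of protein cancels. Transfer also operates over less than roughly 10 nm, far below the width of a visible plaque, so adding or removing area barely changes a typical donor's neighbours. Five minutes allows little replacement of the plaque population, since connexin turnover takes hours, and any tighter or looser packing is part of the rearrangement being measured.

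The straightforward reading therefore holds. The difference will be reported as the calcium-driven change in plaque FRET, and a smaller response in R278A will support a role for calmodulin binding.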